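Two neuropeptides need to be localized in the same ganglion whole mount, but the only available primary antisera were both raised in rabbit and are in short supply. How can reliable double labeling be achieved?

Use sequential staining, with tyramide amplification for the first antiserum. It can then be diluted so far that the conventional secondary in the second round cannot detect it, which also saves serum.

1. Titrate the first antiserum on spare tissue, starting 10 to 100 times more dilute than usual. Choose a dilution that works with tyramide but is invisible with your ordinary fluorescent secondary.
2. Fix and desheath the ganglia, quench peroxidase with 1% hydrogen peroxide for 30 minutes, and block in 5% goat serum with 0.5% Triton X-100.
3. Incubate in the first antiserum for two to three days at 4 °C. A small ganglion needs only 50 to 100 µl in a sealed tube.
4. Wash for a day, apply peroxidase-conjugated anti-rabbit at about 1:500 overnight, and wash again. Omit azide, which inhibits the enzyme.
5. Develop with fluorescent tyramide for 10 to 20 minutes. Presoaking in tyramide without peroxide helps it reach deep cells.
6. Wash, apply the second antiserum at its normal dilution, and detect with a spectrally distinct secondary. Image the channels sequentially.

The essential control is the full procedure without the second primary, which must leave the second channel blank. Also omit the first primary to check for endogenous peroxidase, and compare both patterns with single stains. If you find colocalization, confirm it with the order reversed.

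If cross-detection persists, dilute the first antiserum further or block between rounds with unconjugated anti-rabbit Fab at 20 to 50 µg/ml overnight. Stripping in hot citrate is another fallback, since deposited tyramide survives, but it can distort whole mounts.

Without tyramide, you can precomplex each primary with differently labeled anti-rabbit Fab fragments and absorb the excess with normal rabbit IgG. This gives dimmer staining and best suits abundant peptides. I would avoid direct conjugation, because purification wastes scarce serum. Save your diluted primaries, as they can often be reused.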